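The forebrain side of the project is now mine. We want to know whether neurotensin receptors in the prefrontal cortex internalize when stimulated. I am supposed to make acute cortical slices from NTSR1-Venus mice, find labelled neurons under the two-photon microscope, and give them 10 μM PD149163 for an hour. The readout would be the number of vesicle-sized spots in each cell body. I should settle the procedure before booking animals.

The natural first attempt would be to add the drug, photograph the cells, and call the spotty ones responders. In midbrain slices from these mice, however, internal spots are there with no agonist at all. If cortex is similar, I would be crediting the drug with what I started with. So my measurement has to be the later count minus the same slice's initial count.

I'll take that initial stack in drug-free solution, then image at 15-minute intervals after dosing, with untreated and antagonist-only slices alongside.

I also want to try holding slices in the antagonist SR48692, at 1 μM, until they go under the objective. In midbrain this leaves some baseline spots and still permits a clear response to my agonist dose, but it hasn't been shown to beat normal recovery. For a new region, I'll split each animal's slices between the two holding conditions, stimulate both, and count from coded files. The antagonist stays if it gives a consistently bigger rise, or a lower start with a rise just as fast and large. Failing that, cortex gets normal recovery.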